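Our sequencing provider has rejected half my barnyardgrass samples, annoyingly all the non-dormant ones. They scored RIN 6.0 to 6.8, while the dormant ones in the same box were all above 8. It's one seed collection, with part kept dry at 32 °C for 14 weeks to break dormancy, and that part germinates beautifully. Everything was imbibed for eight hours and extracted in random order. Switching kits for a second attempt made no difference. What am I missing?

Most likely the afterripening treatment itself lowered the RIN. A few months of warm, dry storage can cost about two units while germination stays high, probably because RNA slowly fragments in the dry seed. Don't count on longer imbibition to fix it, as the gap can persist in seeds that haven't yet sprouted. Your random extraction order, second kit and shared box all argue against handling or shipping.

The other candidate is that the non-dormant seeds are already mobilizing for germination at eight hours and breaking down stored RNA. To separate the two, extract both lots dry and at eight hours. If the afterripened seed is already low when dry, storage is responsible. If it starts high and falls, the loss may still be biological, but limit nuclease activity during extraction: use less tissue, keep it frozen until it meets the lysis buffer, and include fresh reducing agent. Ask for the traces too, since distinct ribosomal peaks over a modestly raised baseline suggest usable RNA.

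If the loss happens in the seed, further extractions won't help, and I'd ask the provider to proceed at your risk. RIN 6 to 6.8 is usually workable, especially with DV200 (the share of RNA longer than 200 nucleotides) above 70%. Use plant rRNA depletion with random priming for every sample in one batch, because poly(A) selection could give more 3′ bias in one group and mimic differential expression. If you only need gene counts and have a good annotation, 3′ tag sequencing is a cheaper option.

Afterwards, compare gene body coverage, the number of genes detected and the most abundant transcripts between groups, but don't simply add RIN as a covariate. It tracks treatment so closely that you would remove much of the real effect. Some expression differences may also reflect recovery from storage rather than dormancy loss.

For a future batch, try afterripening at 20 to 25 °C, stopping as soon as dormancy is lost, and freezing dry samples of both lots as baselines. Also sample both after several days imbibed at a temperature too low for germination. If the RIN gap persists there but expression profiles converge, degradation is unlikely to be driving your main differences.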